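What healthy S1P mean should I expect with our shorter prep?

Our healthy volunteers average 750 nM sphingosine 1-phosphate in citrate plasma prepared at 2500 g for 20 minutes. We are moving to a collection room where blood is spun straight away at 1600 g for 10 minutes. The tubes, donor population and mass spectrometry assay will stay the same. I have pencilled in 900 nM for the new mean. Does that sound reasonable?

Raising the estimate to 900 nM may get the direction wrong. Your shorter spin can already remove most platelet S1P, whereas the old one can add a little, perhaps from squeezed red cells.

Count platelets in both preparations, because identical settings clear them differently in different labs. If many remain, a higher reading is possible. If both are platelet-poor, pencil in roughly 675 nM, using a guessed factor of 0.9. Labs disagree about this effect, so divide fresh blood from several donors between the spins and replace that guess with 750 × exp(mean(ln(new/old))).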